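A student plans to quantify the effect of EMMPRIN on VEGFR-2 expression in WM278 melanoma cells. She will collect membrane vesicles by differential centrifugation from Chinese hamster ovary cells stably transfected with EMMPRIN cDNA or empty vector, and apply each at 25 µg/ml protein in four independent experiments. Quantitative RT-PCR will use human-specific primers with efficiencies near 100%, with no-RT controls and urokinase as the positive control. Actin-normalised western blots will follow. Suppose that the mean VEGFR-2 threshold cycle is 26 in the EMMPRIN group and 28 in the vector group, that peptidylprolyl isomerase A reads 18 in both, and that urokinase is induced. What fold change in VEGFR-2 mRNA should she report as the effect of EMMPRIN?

I start from what comparative threshold cycle analysis was built for: clean RNA from one cell population, with a stable reference and near-perfect amplification. Two features of this material deserve a check.

The vesicles can carry hamster RNA, so I wonder whether the added material contributes signal. It would have to supply three times the cells' own VEGFR-2 signal to explain the difference. With human-specific primers and a transgene encoding EMMPRIN, that is implausible.

Melanoma cells can also contain melanin, which co-purifies with RNA and inhibits the enzymes. However, both groups use the same line, and the reference reads 18 in each, so I see no sign of the unequal inhibition needed to create a two-cycle gap.

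The normalised threshold cycle is 26 minus 18, or 8, with EMMPRIN, and 28 minus 18, or 10, with vector. The difference is minus two cycles, each representing a doubling. I would have her report a fourfold increase in VEGFR-2 mRNA with EMMPRIN vesicles relative to empty-vector vesicles. Urokinase induction supports the preparation being active, and the westerns will show whether protein follows.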